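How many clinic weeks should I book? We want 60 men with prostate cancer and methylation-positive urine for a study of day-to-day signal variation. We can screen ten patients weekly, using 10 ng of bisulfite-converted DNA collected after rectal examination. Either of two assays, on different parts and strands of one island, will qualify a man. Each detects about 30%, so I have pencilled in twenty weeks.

Your calendar assumes that two tests with a common target select the same people. When each depends on catching its own rare molecules, they can select quite different people, probably through sampling. Your amplicons need separate tumor fragments, so twenty weeks probably overbooks the clinic.

Such assays often overlap only partly in low-input urine, even after an exam. Independence gives 30 + 30 − 9 = 51%. Retain 0.7 of the gain to allow for shared shedding, and you get about 45%, or roughly 135 men over fourteen weeks. That factor is tentative, so hold the remaining weeks in reserve and revise from your early combined count. False positives build up too: apply the same arithmetic to control rates, and include cancer-free urines to judge how many qualifying signals might be spurious.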